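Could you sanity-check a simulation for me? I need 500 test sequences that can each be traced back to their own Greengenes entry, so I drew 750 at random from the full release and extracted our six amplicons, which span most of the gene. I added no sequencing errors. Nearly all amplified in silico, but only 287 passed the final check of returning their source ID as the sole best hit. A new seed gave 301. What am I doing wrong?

Probably nothing is wrong with your simulation, except that 750 draws is too few. The full Greengenes release is highly redundant, and a single neighbour differing only outside your amplicons is enough to tie for best hit. Six regions greatly shrink these groups of tied entries, but even with most of the gene covered and no errors, expect only about 40% of entries to be unique, depending on primers, trimming and duplicate handling. Your pass rates of 38% and 40% fit that, and another seed won't change it.

To confirm this and get your 500:

1. Inspect about 20 failures, reporting all top hits. With error-free amplicons, the source should always share the best score. If it is missing, raise the hit limit or search exhaustively. If it scores lower, check primer trimming, ambiguous bases and database versions.
2. Extract the amplicons from the whole release, trim them as your pipeline would, and group entries whose six regions are all identical.
3. Draw from the groups with only one member, taking about 550 and keeping 500 that pass your final check. The spares cover ties with incomplete or ambiguous entries.

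The quicker alternative is to draw 1,500 with your existing script, which should give around 590 passes. Keep searching against the full release, since uniqueness depends on the reference.

Either way, you are selecting unusually distinguishable sequences and underrepresenting heavily sequenced taxa, so accuracy will look optimistic. For a realistic benchmark, also run an unfiltered draw and count any hit within the source's identical group as correct.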